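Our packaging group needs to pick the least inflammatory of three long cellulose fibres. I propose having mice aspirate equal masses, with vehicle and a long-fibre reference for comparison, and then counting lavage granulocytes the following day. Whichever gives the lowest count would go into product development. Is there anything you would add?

Add histology, because washing misses changes inside the lung tissue. Long amosite can give lower granulocyte counts than long silver nanowires at equal mass while causing worse lesions, and cellulose could conceivably spring a similar surprise.

In adequately replicated groups, lavage one lung and fix the other unwashed at the same time. Score its lesions blind and compare the orders. If they match, trust lavage. Otherwise, start by trying two separately reported rankings, leaving disagreements open. Advance your lowest-count fibre as mild only if its tissue also looks mild.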